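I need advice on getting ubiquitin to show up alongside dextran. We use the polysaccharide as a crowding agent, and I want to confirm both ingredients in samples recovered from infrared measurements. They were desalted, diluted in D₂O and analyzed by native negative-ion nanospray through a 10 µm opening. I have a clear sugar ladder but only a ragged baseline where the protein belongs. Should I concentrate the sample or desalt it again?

Neither addresses the likeliest culprit, which is heavy water. It can suppress protein anions even after desalting, probably through extensive sodium attachment, while neutral polysaccharides remain visible.

Make an equally concentrated H₂O version and spray both through equal-sized openings, switching polarity on each needle without retuning. Repeat the pair, since evidence across proteins is limited. Suppression is indicated if D₂O costs far more signal-to-noise in negative mode and adds satellites about 21/z apart.

Then move to roughly 1 µm emitters. Ammonium acetate or source activation near 100 V also helps, although recovery will be incomplete and activation can break complexes.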